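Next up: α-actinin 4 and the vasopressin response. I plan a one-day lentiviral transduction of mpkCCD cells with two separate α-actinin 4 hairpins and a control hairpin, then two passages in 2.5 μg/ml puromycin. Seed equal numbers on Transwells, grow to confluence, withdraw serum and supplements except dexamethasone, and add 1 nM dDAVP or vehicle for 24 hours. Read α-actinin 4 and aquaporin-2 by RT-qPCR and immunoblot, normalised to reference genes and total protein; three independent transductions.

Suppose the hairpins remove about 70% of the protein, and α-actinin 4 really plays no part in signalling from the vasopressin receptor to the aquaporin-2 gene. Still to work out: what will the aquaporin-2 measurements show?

In mpkCCD cells, dDAVP acts through the V2 receptor and cAMP to drive aquaporin-2 transcription. Baseline expression is low, and 24 hours at 1 nM is enough to raise both message and protein strongly. If α-actinin 4 is outside that pathway, losing it should leave the induction intact.

Could the knockdown spoil the monolayer and lower aquaporin-2 indirectly? It would have to impair differentiation enough to blunt the hormone response. Here, roughly 30% of the protein remains, α-actinin 1 can share its actin-crosslinking work, and junction assembly rests mainly on cadherins, claudins and their scaffolds. The cells are also grown to confluence before treatment, so a modest growth delay is absorbed, and normalisation handles differences in cell yield. Slightly leakier junctions would not keep dDAVP from its receptor, and the readouts are total RNA and protein, which do not require a tight barrier or apical delivery. A defect severe enough to change the result is unlikely.

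The control hairpin goes through the same transduction, puromycin selection and dexamethasone exposure, so those effects are shared.

Expect low aquaporin-2 in all vehicle-treated cultures and a large rise with dDAVP in all three lines, including the non-glycosylated band near 29 kDa and the broader glycosylated band above it. Despite clearly reduced α-actinin 4, both knockdown lines should match the control in aquaporin-2 mRNA and protein, within the scatter of the three transductions.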